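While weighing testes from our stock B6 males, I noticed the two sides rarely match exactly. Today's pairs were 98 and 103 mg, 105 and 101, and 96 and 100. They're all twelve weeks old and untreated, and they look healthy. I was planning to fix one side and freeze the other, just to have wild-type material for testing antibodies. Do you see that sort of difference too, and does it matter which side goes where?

Yes, that's normal. Your pairs differ by only 4 to 5%, and about 100 mg is right for B6 males at twelve weeks. Either side will do for either purpose.

- For sections, nick the tunica and fix overnight in 4% PFA at 4°C, using at least ten volumes. Halving the testis after the first hour or two helps penetration. Bouin's gives better morphology but suits fewer antibodies.
- For lysates, remove the tunica, cut the tissue into a few pieces and snap freeze them separately at once, then store at -80°C.

If you have a testis to spare, fix it, sink it in 30% sucrose and embed it in OCT, since some antibodies that fail on paraffin work well on cryosections.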